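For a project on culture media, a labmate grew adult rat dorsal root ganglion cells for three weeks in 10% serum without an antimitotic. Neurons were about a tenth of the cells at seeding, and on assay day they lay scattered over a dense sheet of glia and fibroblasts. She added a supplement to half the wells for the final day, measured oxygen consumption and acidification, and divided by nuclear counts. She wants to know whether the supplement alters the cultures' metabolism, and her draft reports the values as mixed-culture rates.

Her description is appropriate, and the ordinary analysis can go ahead. Assuming a large glial contribution can mislead in adult rat ganglion cultures assayed the day after dissociation. At that stage the few, very large neurons can supply most of both signals, and washing them out of sister wells soon after plating can show that purification is unnecessary.

Her cultures grew for three weeks with nothing to restrain cell division. The glia and fibroblasts multiplied into a sheet while the neurons did not divide, so the non-neuronal cells are no longer a small amount of living material. She is right to treat them as real contributors, and her question about the whole culture requires no separation.

She should finish the work as follows.

1. Subtract the readings from cell-free wells, and check that the dense cultures did not exhaust the oxygen during a measurement cycle. Oxygen depletion would make respiration look too low.

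2. Confirm that all wells were assayed in the same medium. A difference in buffering would change the apparent acidification rate.

3. Inspect the nuclear images before normalizing, because counting software can merge crowded nuclei. Report the counts as well, since the supplement could affect growth.

4. Compare cell composition between conditions with NeuN and DAPI staining. A different mixture of cells can change the average rate per nucleus.

5. Average replicate wells within each condition for each rat, then compare supplemented and unsupplemented values as pairs. Wells from one animal are not independent biological replicates.

6. Report each difference with its confidence interval, state the culture age, and keep the mixed-culture label. A later claim about neurons in particular would need an enriched preparation or separate validation.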